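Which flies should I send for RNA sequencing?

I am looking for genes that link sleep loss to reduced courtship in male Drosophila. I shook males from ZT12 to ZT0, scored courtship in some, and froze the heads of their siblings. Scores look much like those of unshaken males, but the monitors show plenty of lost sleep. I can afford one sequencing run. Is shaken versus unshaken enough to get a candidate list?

Expression differences in those heads arise from both wakefulness and physical agitation, under a schedule that normally spares morning courtship. Your list could therefore have little to do with a courtship deficit.

Establish the behavior first. Twelve hours of shaking lowers courtship when moved to ZT16-ZT4, but sixteen hours gives a much stronger impairment. Prepare these groups:

- Leave one undisturbed.
- Shake one over ZT12-ZT4 at 15 seconds per minute.
- Shake one over ZT20-ZT4 at 30 seconds per minute.

Both treatments deliver 240 minutes of agitation and stop together. About 30 minutes later, assay some males for ten minutes and freeze unassayed siblings from all groups. Keep others to measure rebound against the same hours before deprivation, since lost sleep alone does not prove high sleep need.

Evidence across strains is lacking, so sequence only once your sixteen-hour males show rebound, still walk, and court much less than the eight-hour males. Then prioritize genes that distinguish the sixteen-hour group from both others. Those candidates will still need functional tests.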